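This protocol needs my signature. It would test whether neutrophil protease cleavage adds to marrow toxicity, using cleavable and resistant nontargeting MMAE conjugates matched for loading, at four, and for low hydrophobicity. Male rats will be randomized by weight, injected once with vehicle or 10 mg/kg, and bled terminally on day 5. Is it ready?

It gives the effect one chance to appear, at a time chosen for fast injuries. Cutoffs like that turn lateness into apparent absence. I think of bacteria that survive near a meropenem disk, but are missed overnight because their colonies take another day to show. Here the overlooked survivor would be cleavage injury, and we might pass both linkers as equally benign.

I won't sign yet. Day 5 apparently reports mainly on hydrophobicity, while protease-related damage probably needs repeated doses to become visible. I'll make that bleed nonterminal, and specify 10 mg/kg on days 1, 8, 15 and 22. Neutrophils and reticulocytes on days 22 and 29 will become the primary comparison, with sternum and femur graded on day 29 for confirmation.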